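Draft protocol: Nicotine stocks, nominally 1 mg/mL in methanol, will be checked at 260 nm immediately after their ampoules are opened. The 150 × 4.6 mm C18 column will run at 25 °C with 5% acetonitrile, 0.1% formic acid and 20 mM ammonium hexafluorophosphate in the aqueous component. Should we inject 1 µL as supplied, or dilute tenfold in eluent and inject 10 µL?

Comments: Evaporation has little chance to concentrate these stocks, since they are measured on opening.

The draft does send an unmatched solvent into a separation that relies on an additive for retention. If such an additive is sparse, peaks can deform unpredictably at volumes normally thought negligible. Nobody has established why, but at 5 mM hexafluorophosphate, 1 µL of methanolic nicotine is enough, at under 0.1% of the void volume.

That behaviour requires low salt, however, and the draft specifies 20 mM, at which this solvent, volume and load are tolerated. Diluting would only add a source of pipetting error, so take the direct route.

1. Equilibrate the column with the eluent as written.
2. Transfer each stock to a vial and cap it.
3. Inject 1 µL undiluted, and compare its area with that of the reference standard.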